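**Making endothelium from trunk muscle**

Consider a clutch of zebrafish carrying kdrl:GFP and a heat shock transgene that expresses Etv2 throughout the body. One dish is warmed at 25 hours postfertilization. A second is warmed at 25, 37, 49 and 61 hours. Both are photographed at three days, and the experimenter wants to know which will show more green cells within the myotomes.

Use one shock, lasting 30 minutes at 38.5°C, and expect plentiful ectopic GFP in the first dish and almost none in the second. Because kdrl is a direct Etv2 target, extra shocks might seem certain to maintain it. However, Etv2 acts only briefly in development, and prolonged exposure can abolish the response it started. Fast muscle is competent from about 22 to 30 hours, so later shocks recruit no new fibers while still doing harm. Expect dim native vessels and cardiac edema in the second dish too.

The mechanism is unresolved, and the evidence is qualitative. Verify the pattern by giving one, two or four shocks at matched starting and imaging ages, heating siblings without the Etv2 transgene identically. Record native vessels and health along with ectopic cells, and establish conversion by lineage labeling and perfusion.

Weaker or tissue-restricted expression may behave differently. Human cultures can convert during several days of uninterrupted ETV2, so in those systems also test continuous induction, both with and without subsequent withdrawal.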